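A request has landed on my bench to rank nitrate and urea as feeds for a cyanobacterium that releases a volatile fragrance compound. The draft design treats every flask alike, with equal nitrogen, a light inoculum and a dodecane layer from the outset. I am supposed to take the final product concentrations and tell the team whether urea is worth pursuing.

A quick ranking could blame urea for losses caused by the solvent. Sparse cells that tolerate dodecane on nitrate may be stunted by it on urea, which can outweigh anything gained by catching the earliest product. For each feed, I'll run three flasks without solvent, three overlaid immediately and three overlaid after 72 hours. If immediate addition depresses growth relative to the bare flasks, I'll use the delay, provided total product per culture volume improves. Three days is only a first guess, since support for it comes from a single strain.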